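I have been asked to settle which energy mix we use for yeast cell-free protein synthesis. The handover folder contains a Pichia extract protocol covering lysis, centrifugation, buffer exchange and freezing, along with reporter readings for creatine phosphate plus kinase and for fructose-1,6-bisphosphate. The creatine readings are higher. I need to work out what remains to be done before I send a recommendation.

The buffer exchange catches my eye. It probably removes small molecules that glycolysis needs, penalising fructose-1,6-bisphosphate but sparing the self-sufficient creatine mix. I will make fresh extract, keep part away from any column or dialysis, and compare both fuels in crude and exchanged portions with one reporter. In crude Pichia extract, the sugar phosphate can come out ahead by about twofold. Support for that is slim, so my own batches must decide. I won't count on topping up NAD and phosphate, which apparently fails to compensate, and NAD can hurt crude reactions.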